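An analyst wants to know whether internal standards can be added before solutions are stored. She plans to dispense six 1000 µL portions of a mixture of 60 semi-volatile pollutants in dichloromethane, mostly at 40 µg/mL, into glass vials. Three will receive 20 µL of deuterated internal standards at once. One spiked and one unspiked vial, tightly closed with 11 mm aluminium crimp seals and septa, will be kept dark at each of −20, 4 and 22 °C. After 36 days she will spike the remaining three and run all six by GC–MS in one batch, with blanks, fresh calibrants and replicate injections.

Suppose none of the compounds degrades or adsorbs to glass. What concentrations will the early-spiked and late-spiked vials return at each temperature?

Dichloromethane is volatile enough that some could escape over 36 days, particularly at 22 °C, although a sound crimp should keep the loss small. Whether that matters depends on the quantity measured, which is the ratio of analyte to internal standard.

Each vial starts with 40 µg of a typical analyte. In an early-spiked vial, solvent loss concentrates analyte and standard together, leaving their ratio unchanged. In a late-spiked vial, it concentrates the analyte, but the same 40 µg is still present when the same amount of standard is added to the whole vial. Even a fall from 1000 to 800 µL would give the same ratio. Bias would arise if a fixed aliquot were withdrawn after storage and then spiked, which is not the plan. The analytes themselves are far less volatile than the solvent, so their escape should be negligible.

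Early-spiked and late-spiked vials should therefore all return their starting concentrations, about 40 µg/mL for most compounds, at −20, 4 and 22 °C, within analytical precision. The 2% dilution from spiking cancels when calibrants are spiked in the same way. Under the stated assumptions, the internal standards can be added before storage.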